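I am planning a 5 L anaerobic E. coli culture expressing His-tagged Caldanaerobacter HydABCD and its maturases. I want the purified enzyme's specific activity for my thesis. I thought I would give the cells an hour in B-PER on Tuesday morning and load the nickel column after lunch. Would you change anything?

Sonicate with DTT and FMN instead, and expect over fortyfold more dye activity. B-PER leaves HydABCD purifiable but barely active, possibly through detergent damage, oxidation or cofactor loss.

Take up your pellet in 50 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. Pulse at 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall. Use nitrogen-saturated buffers, and flush the pellet, suspension and extract with argon. Load that extract, once cleared, on Tuesday.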